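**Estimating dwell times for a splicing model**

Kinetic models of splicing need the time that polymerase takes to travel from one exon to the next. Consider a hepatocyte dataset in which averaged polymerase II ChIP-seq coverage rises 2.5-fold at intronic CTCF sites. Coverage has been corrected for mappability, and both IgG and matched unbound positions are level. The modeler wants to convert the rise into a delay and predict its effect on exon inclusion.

A direct conversion could build in a delay that does not exist, since input chromatin alone can rise this much despite those safeguards. First count ChIP (C) and matched input (I) reads at test (t) and control (c) sites. Compute R = (Ct/It)/(Cc/Ic) per bin, and apply Fisher's exact test, calibrated by label shuffling. If R is near one, these data justify no added delay. If it is higher, exclude an input dip and confirm occupancy independently. Model a pause only if nascent transcription also peaks there on the sense strand.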